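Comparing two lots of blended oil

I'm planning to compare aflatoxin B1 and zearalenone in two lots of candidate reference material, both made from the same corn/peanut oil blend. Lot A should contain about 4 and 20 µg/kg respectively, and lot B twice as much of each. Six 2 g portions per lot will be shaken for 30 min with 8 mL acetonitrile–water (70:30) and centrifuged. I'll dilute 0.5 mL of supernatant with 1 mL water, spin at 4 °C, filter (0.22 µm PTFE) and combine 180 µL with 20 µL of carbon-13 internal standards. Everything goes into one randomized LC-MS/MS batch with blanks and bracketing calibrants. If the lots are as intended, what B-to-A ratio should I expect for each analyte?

Isotope-labelled internal standards correct for whatever happens after they are added. Yours go in after filtration, so they compensate for ion suppression and injection variation, but not for analyte left in the oil or lost during dilution and filtration. Such losses could lower the absolute concentrations, but they would change the ratio only if the fraction recovered differed between lots. Here both lots are the same oil blend, processed identically, with trace concentrations only twofold apart and far below solubility limits. Recovery should be essentially the same and will cancel. At 80% recovery, for example, aflatoxin B1 would read 3.2 and 6.4 µg/kg, which is still a twofold difference.

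You should expect a B-to-A ratio of about 2.0 for both aflatoxin B1 and zearalenone.

Extracting 2 g into 8 mL, diluting threefold and adding the internal standards gives nominal vial concentrations of about 0.3 and 0.6 ng/mL for aflatoxin B1, and 1.5 and 3.0 ng/mL for zearalenone. Your calibrants should span those values, and the randomized single batch keeps drift from favouring either lot.

Calculate each ratio from the two lot means and give its confidence interval. As a rough guide, if the portions vary by 5–10%, six per lot would give a standard error of about 3–6% on the ratio, so values from about 1.8 to 2.2 would be consistent with the lots being as intended.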